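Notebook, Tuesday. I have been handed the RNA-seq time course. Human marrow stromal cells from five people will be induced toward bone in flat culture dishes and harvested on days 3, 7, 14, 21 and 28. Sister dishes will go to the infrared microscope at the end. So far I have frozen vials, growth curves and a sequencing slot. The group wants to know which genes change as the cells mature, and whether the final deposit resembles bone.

Most people would start with 10 mM β-glycerophosphate, and I nearly ordered some. But its phosphate is released largely by alkaline phosphatase, which differs between people and rises during differentiation. Each feed then knocks free phosphate down again. Since phosphate tends to raise osteocalcin and osteopontin transcripts and lower those for alkaline phosphatase and bone sialoprotein, my time axis would also be a dose axis. Using less would only shrink the swings.

So I will add phosphate directly. I'll combine 0.3 M dibasic and monobasic sodium phosphate, about four to one, to pH 7.4, then filter-sterilize. A 1:100 dilution in low-glucose DMEM with 10% serum adds 3 mM, making roughly 4 mM overall. I'll leave out β-glycerophosphate and include 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES, which are workable rather than optimized amounts. Induction starts at confluence on gelatin-coated plastic, with fresh medium made weekly and two feeds a week for 28 days. Every harvest needs an induced control without added phosphate.

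Should I add more? No. Calcium times phosphate is already about 8 mM², and precipitation becomes possible above roughly 5.5, with matrix inhibitors allowing only some excess.

Infrared alone could pass a precipitate as bone-like. I'll therefore wash and fix spare dishes using Tris-buffered saline, never phosphate buffer, scrape into 1 M HCl, extract for 48 hours at 37 °C and centrifuge. Calcium gets measured with o-cresolphthalein complexone and phosphate with malachite green. I'll record both amounts and their molar ratio, treating anything well under 1.63 as probable precipitation. Protein-bound ions count too, so naming the mineral phase needs X-ray diffraction.

I expect steadier exposure, though not necessarily better mineral than 3 mM β-glycerophosphate would give. The evidence is thin and labs disagree, so I'll test spent medium across feeds in a pilot before committing to sequencing.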